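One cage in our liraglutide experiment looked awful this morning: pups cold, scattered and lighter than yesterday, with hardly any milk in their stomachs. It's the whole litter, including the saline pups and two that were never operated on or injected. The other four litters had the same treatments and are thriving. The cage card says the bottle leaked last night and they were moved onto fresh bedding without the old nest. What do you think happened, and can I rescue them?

Most likely the leak chilled the pups, and losing the nest disturbed the dam enough that she stopped gathering and nursing them. Cold pups can't suckle well, which compounds it. With untouched pups affected and four litters thriving, liraglutide isn't the cause. They can often be rescued if you start now.

1. Warm them gradually over 20 to 30 minutes on a covered pad at about 35 to 37°C, and call the vet or animal care staff meanwhile. Don't feed them while cold, as they can't digest milk and may aspirate.

2. Once they're warm, give warmed saline or glucose saline subcutaneously if the vet agrees, typically about 20 µl/g. Hold today's liraglutide, since it suppresses feeding.

3. Check the dam and her bottle. If it drained overnight, she may be dehydrated and short of milk, so provide gel and wet mash. If she's hunched or has hard, inflamed mammary glands, get her examined and foster straight away.

4. Return the pups together in a dry nest, rubbed with her bedding, using any dry old nesting material you can recover. Put half the cage over low heat and leave it somewhere quiet.

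5. Look in without opening the cage after 30 to 60 minutes, then check for milk at two hours. Gathered, warm pups with milk in their stomachs mean it's working. Weigh them tonight and tomorrow.

6. If she ignores them or they're still empty, foster to a dam with pups of similar age, ideally outside the study. Pups that are gasping, or stay limp or unable to suckle once warm, should be humanely killed.

Record this as a husbandry incident and decide whether to exclude the whole litter before seeing its outcomes, since chilling, fasting and missed doses could all affect them. For future cage changes, ask that some dry old nest always goes with the litter, and that someone checks nursing afterwards.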